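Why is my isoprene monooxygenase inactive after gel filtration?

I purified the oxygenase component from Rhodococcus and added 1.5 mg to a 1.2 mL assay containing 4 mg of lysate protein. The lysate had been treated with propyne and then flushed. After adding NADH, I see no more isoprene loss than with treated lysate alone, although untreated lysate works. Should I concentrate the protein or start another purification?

Most people would concentrate it and add more, but that can suppress the rate further. Your lysate has only so much ferredoxin and coupling protein, and spare oxygenase probably holds them in incomplete complexes. Rescue can fail at 0.25 mg per mg of lysate protein, and you are near 0.4.

Aim for 0.1 mg per mg. With lysate fixed at 4 mg, try 0.1, 0.2, 0.4 and 0.8 mg of oxygenase. Run buffer, inhibited lysate and mock-treated lysate alongside. Also spike mock-treated lysate with 0.8 mg, because a slowdown there shows that your preparation inhibits turnover.

Equilibrate with about 200 ppmv isoprene at 30 °C, start with NADH, and sample every 3 minutes for 15 minutes. Where the response is proportional, subtract the inhibited rate and divide by the milligrams added to get apparent specific activity.

The ratios rest on little evidence, so trust your own curve. If it stays flat, go lower or supply ferredoxin and coupling protein equimolar with the oxygenase. Only then check for the small γ subunit and two irons per αβγ unit.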